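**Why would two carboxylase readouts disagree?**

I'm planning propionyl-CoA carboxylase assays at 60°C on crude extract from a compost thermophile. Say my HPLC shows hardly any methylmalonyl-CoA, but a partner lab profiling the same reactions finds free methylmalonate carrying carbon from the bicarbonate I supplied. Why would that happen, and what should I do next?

That pattern is known, on thin qualitative evidence, from hot extracts of propionate-grown Desulfurella acetivorans, and its cause is unsettled. Methylmalonyl-CoA might hydrolyze rapidly. Alternatively, activity might be too weak for HPLC, with a detectable trace of acid released during workup. What is certain is that measuring CoA esters misses free acid, so a false negative is a risk worth testing in your organism.

Leave out propionyl-CoA and put about 0.1 mM methylmalonyl-CoA into your mix at 60°C, with extract in one tube and none in another. Cold-quench portions after 0, 1, 5 and 10 minutes, then quantify methylmalonyl-CoA, succinyl-CoA and free CoA. The same decline in both tubes points to chemical breakdown. If extract drives the decline, find out what forms.

Should the spike turn mostly into succinyl-CoA or succinate, track those. Should it persist, look into low activity and your detection limit. For hydrolysis or poor sensitivity, try [¹³C]bicarbonate with GC-MS first, although it isn't proven better. Distinguish methylmalonate from succinate with standards, correct for natural ¹³C, and accept only labeling that grows with time and needs ATP and propionyl-CoA.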